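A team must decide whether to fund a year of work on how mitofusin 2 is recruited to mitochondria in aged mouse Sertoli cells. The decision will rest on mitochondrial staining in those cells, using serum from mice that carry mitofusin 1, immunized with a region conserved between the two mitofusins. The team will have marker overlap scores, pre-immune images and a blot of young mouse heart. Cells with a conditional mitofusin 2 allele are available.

1. Would strong mitochondrial staining justify the project?

No. Both mitofusins are mitochondrial, and pre-immune serum misses antibodies generated by immunization. The host's own mitofusin 1 doesn't guarantee specificity either. Even serum raised in GGA3-knockout mice binds the host's paralog, GGA1, on denaturing blots. For mitofusins and fixed cells, the team must find out directly.

2. What should accompany the heart blot?

The team needs lysate from aged Sertoli cells run beside heart, probed for both mitofusins and compared with purified standards. Bands should be identified by their loss in the corresponding knockout material. Young heart predicts neither protein's abundance in these cells, and if mitofusin 2 is scarce, the year could be spent following mitofusin 1.

3. Which result should release the funds?

The team should delete mitofusin 2 in matched Sertoli cells and stain them exactly like undeleted controls, blotting to confirm the deletion and unchanged mitofusin 1. Signal that outlasts the protein belongs to something else. The project should be funded on this evidence only if mitochondrial staining disappears while mitofusin 1 remains.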